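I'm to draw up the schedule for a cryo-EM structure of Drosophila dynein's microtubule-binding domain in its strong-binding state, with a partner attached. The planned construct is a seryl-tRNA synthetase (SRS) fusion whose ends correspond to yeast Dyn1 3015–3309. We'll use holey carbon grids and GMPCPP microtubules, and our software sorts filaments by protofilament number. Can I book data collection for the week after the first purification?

Mixed lattice types are the standard worry, but the sorting takes care of those.

The date really depends on an assumption that an excised piece will take up the conformation we've named. This piece is controlled by two helices sliding past each other, and we're clamping their cut ends. In any such arrangement, a few residues more or less on one side can select another state, with nothing on a gel to show it.

The yeast fragment that we're copying behaves as the weak 89:82 register, just four residues from the 85:82 one. I don't know that the fly protein will follow suit. If it does, I could spend the session on sparsely decorated filaments with little partner, or describe the wrong state as the strong one.

So the schedule needs a binding measurement before the booking. In yeast, grafting Dyn1 3097–3220 onto SRS's own coiled coil gives a Kd near 1 µM, roughly ninefold tighter, though that rests on one pair of constructs. I'll order the fly equivalent now, joined without linkers to 23 residues of the outgoing SRS helix and 29 of the return helix. I'll try expression at 16 °C and purification at pH 8.0, and allow a week to titrate both fusions against microtubules. If the register carries over, the graft should bind distinctly better. I'll book the microscope once a construct binds tightly and recruits the partner.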